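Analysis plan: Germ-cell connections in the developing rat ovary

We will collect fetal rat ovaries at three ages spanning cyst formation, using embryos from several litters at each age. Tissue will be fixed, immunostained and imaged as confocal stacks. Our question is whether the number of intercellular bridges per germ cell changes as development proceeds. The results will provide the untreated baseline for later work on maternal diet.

Bridges will be defined by RacGAP, with TEX14 recorded as a separate maturity outcome. In mouse ovaries, TEX14 coverage grows from roughly half of bridges to most of them between E12.5 and E14.5. A similar lag in rats would make a TEX14-based or double-positive count rise with age even at constant connectivity. This lag is not established in rats, so we will measure it and apply no mouse correction factor.

After validating the antibodies in rat tissue, we will image both proteins with germ-cell and membrane markers at z-steps of at most 0.5 µm. A scorer who cannot see TEX14 will identify RacGAP rings or bars connecting two germ cells, inspecting each in three dimensions to exclude ordinary midbodies and remnants. A second pass will record partial or complete TEX14 as positive.

Each ovary will yield bridges (B), TEX14-positive bridges (T) and germ cells (N) from one volume. The primary outcome is B/N, and the secondary outcome is T/B. An increase confined to T/B will be interpreted as maturation. We will not assume that RacGAP-only rings are open or permanent.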